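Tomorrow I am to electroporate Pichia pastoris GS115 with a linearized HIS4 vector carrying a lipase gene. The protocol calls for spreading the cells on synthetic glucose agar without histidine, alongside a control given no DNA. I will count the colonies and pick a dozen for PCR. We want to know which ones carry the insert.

A hasty decision to add histidine would give me a lawn of untransformed cells and no selection. The temptation comes from GS115's descendant X-33, which is His+ but grows more slowly in synthetic complete medium without histidine. That matters when someone wants its growth rate.

My plates only have to separate cells that acquired HIS4 from those that did not, and the missing histidine does that job. I am drawing no conclusions about speed. I will pour the dropout plates as written, check the control, and screen the colonies.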